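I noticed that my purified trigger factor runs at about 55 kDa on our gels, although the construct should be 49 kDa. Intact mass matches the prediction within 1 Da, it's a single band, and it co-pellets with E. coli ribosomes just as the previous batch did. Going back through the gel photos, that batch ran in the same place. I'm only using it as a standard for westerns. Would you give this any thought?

No, I'd carry on using it. Trigger factor is an acidic protein, and acidic proteins often run a little slowly on SDS-PAGE, probably because they bind less SDS. An apparent 55 kDa for a 49 kDa construct is unremarkable, especially against prestained markers, which can themselves be off by a few kDa.

The intact mass is far stronger evidence of what you've made than the gel position. With a single band, normal ribosome binding and a previous batch that ran in the same place, there is nothing left that needs testing.

Write "49 kDa, runs at about 55" on the box so that the next person doesn't wonder, and use the true mass for any molar calculations. If your construct is tagged, expect the endogenous protein in lysates to run slightly below the standard.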